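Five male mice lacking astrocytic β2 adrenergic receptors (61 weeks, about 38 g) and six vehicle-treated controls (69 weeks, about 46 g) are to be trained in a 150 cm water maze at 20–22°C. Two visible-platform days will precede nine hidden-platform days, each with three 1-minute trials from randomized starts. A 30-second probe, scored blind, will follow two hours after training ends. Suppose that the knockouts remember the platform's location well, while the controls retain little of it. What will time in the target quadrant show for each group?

I'll follow the memory through to the score. A mouse must see the cues, recall the location, swim there and keep searching, and those seconds are then counted out of 30. Random searching gives about 7.5 seconds per quadrant.

Could the heavier, older controls lose time through poor swimming? At a rough 15 to 20 cm per second, a mouse covers 4.5 to 6 metres during the probe and can reach the target in well under ten seconds. Somewhat slower swimming would cost a second or two of approach, while barely changing the share expected from an aimless search. Distorting the result would take substantial floating or wall-hugging, which the visible-platform days and probe tracks should expose. Weight and age complicate attributing a memory difference to the deletion, but that difference is given here.

Could the knockouts find the platform missing and search elsewhere? Thirty seconds on a first probe leaves little time for that, especially after nine days of training.

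I expect the knockouts to show a clear target preference, at a rough estimate 40 to 50% of the probe, or 12 to 15 seconds. The controls should be near chance, at about 25 to 30%, or 7.5 to 9 seconds.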